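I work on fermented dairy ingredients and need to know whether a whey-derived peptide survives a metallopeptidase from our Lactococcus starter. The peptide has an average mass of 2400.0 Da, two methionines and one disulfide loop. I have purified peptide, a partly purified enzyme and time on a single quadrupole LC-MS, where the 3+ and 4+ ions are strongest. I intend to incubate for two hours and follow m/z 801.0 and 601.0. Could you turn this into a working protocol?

A peptide whose methionines have oxidized is still uncut, but it no longer appears at its original mass. Such forms can approach half the total in two hours, so your two ions alone could make a resistant peptide look digestible. The essential step is to record and add up all the full-length forms.

1. Include a stable internal standard, such as N,N-dimethylbenzamide. Take time zero before adding enzyme, and mix each aliquot with an equal volume of 0.5 M EDTA. Digest a known substrate alongside.

2. Scan the first and last aliquots over m/z 300–1200 for fragments and oxidized peptide. If oxidation is negligible, your original ions suffice.

3. Otherwise, monitor each form at m/z = (M + 15.999n + 1.007z)/z, where M is average mass, n is added oxygens and z is charge. For zero, one and two oxygens, use 801.0, 806.3 and 811.7 at 3+, and 601.0, 605.0 and 609.0 at 4+. Include higher forms if seen.

4. Measure these in every aliquot. Oxidation may depend on the enzyme preparation, so a no-enzyme tube cannot reliably correct for it. Evidence on its cause is thin, and only your own digest will show its extent.

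5. Integrate each form at its own retention time, expecting sulfoxides earlier. A cut inside your disulfide loop adds 18 Da, which can resemble 16 Da in multiply charged ions. Reduce any doubtful sample, since only cut peptide will split.

6. Sum over both charges and calculate R = (unmodified area + all oxidized areas)/standard area. Percent uncleaved is 100 × R(t)/R(0). If this drifts as oxidation grows, calibrate with deliberately oxidized peptide and divide each area by its relative response.

7. Fit a decay only if the total falls. Growing fragments indicate cleavage, while loss without fragments suggests adsorption or another modification. A flat total without fragments supports resistance if the known substrate was cut.

Report the oxidized fraction separately, because it may be less active as an ingredient.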